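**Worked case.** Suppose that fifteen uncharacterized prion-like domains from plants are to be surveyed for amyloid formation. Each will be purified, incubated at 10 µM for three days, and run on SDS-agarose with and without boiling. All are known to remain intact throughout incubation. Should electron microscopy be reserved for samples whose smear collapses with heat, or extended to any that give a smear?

Degradation is the obvious worry with such floppy proteins, but these stay intact. The real issue is that a criterion developed in one family would eliminate members of another before anyone examined them. Borrowed criteria tend to confirm themselves, because the exceptions are never seen. A probe-count threshold for drug pockets in soluble proteins, for example, excludes many real pockets in membrane receptors.

Heat-induced collapse comes from familiar yeast prions. Imposed here, it could shorten the list and make plant amyloids seem uniformly fragile.

Even in yeast, one divergent prion domain forms amyloid that partly survives boiling and migrates only after it. Whether plant domains do so needs checking, so take the broader option. Hold paired aliquots in 1% SDS and 50 mM DTT for seven minutes, one at room temperature and one boiling, and confirm that a heat-sensitive control dissolves. Treat a polymer smear in either lane as provisional evidence. If the unusual samples are amyloid, they should contain filaments and would be expected to bind thioflavin T.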